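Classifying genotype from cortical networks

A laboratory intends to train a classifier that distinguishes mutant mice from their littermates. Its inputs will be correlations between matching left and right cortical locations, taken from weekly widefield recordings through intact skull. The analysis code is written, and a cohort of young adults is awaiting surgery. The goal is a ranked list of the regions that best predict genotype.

The ranking depends on which regions remain visible in every animal. One obscured pixel removes a bilateral pair, and a shared mask accumulates losses across the cohort. Left unmasked, defects may be learned as biology.

The remedy begins at surgery. Conventional cyanoacrylate and methacrylate cure spontaneously and tend to preserve flaws permanently, whereas NOA61 optical adhesive allows corrections until it is illuminated. Apply a central drop to dry bone after the plate glue has set, seat a coverslip and top up around its margin. Eliminate all bubbles under magnification, protect the eyes, and UV-cure only until solid. Pretreatment is unnecessary, as EDTA does not measurably reveal more vessels and urea/detergent clearing seldom lasts through several weeks.

Support for this preparation is limited and reports from other groups are mixed, so audit the windows initially and weekly. Compute speckle maps as 1/K², with K equal to local standard deviation divided by mean intensity. Mark black artifacts, reflect that mask across the midline, and discard both sets of pixels before training.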